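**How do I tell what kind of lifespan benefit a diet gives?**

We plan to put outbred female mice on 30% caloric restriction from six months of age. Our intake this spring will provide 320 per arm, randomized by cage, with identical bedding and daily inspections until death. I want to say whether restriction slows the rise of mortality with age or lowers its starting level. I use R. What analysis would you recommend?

**Best answer**

People will ask whether healthier mice might end up on the diet, but your randomization deals with that.

I'd focus on the fact that all your replication sits inside one experiment. Anything common to that experiment contributes nothing to its error bars, however much it affects the answer. In membrane fusion assays, for example, repeats can agree beautifully until someone reverses which vesicles carry which probes and the signal shrinks, for reasons that remain unproven.

Your untested condition is the spring intake. Even resampling cages would make your classification look too secure. Gompertz slope and baseline probably trade off in the fit, so unusually few early deaths on the diet could make it appear to accelerate aging.

The split can change sharply between cohorts even when it is highly significant and the hazard ratio replicates. Make survival curves and the Cox hazard ratio your primary results. Then use `flexsurvreg` with `dist = "gompertz"`, letting diet affect both rate and shape, and starting both clocks at diet onset. Report baseline hazard and doubling time, ln(2)/shape, with intervals, as descriptions of this cohort. To classify the diet, run an independent cohort, fit it separately, and require effects of similar direction and size.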